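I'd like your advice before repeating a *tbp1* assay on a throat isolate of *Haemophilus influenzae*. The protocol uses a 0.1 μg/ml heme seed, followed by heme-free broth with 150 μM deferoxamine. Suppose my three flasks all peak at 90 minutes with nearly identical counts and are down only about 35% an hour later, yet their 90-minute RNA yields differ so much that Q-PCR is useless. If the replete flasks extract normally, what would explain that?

That pattern occurs in some strains when the seed contains too little heme. Their RNA is already unreliable at the peak count, and the loss of viability that follows can be quite small. Matching colony counts don't establish matching RNA quality, because a peak can conceal stalled or dying cells.

How the shortage produces the scatter is unsettled. The cells may need a larger internal heme supply to keep respiring. The problem could also be partly technical, with starved samples containing too little RNA to extract evenly, and your replete flasks don't rule that out. Nor is it known how early the trouble starts, so moving the harvest forward isn't a dependable cure.

Repeat with three seeds at 2 μg/ml heme beside three at 0.1 μg/ml. The higher level preserves viability and gives consistent transcripts in sensitive strains. Measure yield, spike-in recovery, and *tbp1* against *gyrA* in starved and replete flasks, and continue half-hourly counts to 150 minutes. If recovery varies, correct extraction or input first. Then adopt 2 μg/ml if it alone gives reproducible regulation.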